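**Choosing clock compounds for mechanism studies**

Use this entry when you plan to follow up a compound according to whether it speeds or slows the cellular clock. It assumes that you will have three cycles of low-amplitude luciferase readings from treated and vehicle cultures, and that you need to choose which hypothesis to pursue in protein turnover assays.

1. Compare five period estimates: cosine fit, peaks, troughs, rising crossings and falling crossings. One alone can mislead, as nobiletin's apparent direction in MCF7 Bmal1:luc cells depends on the estimator. Check other systems likewise.
2. Test both groups for rhythmicity, because noise also has peaks.
3. Test each treated-minus-vehicle difference by permutation with Bonferroni correction. Keep them separate, since averaging conceals conflict.
4. Proceed when rhythms are reliable and several estimates significantly agree, with none significantly opposed. If significant effects run both ways, record no direction and postpone the turnover assays.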